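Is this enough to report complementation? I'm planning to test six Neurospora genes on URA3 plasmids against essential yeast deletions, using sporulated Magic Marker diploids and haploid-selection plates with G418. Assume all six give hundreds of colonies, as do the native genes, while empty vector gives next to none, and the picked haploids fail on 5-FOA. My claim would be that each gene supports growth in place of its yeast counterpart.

Yes, that would support your claim.

The known trouble with Magic Marker plating arises when someone reads a lack of colonies as a lack of function. The assay can miss approximately a third of real rescues, among them partial rescue and rescue by the native gene, though it doesn't do so in every lab. People who need to report negatives therefore check their plating against tetrads from ordinary heterozygous deletion strains, and dissect every negative unless the two agree and the native controls pass.

In your scenario all six constructs are positive, so there is no negative that could conceal a rescue. Growth under haploid selection with G418 shows that the cells carry the deletion. The nearly bare empty-vector plates show that background does not account for the colonies, and failure on 5-FOA shows that the cells need the plasmid.

Present the colony counts with both controls and the 5-FOA results, state the vector, promoter and growth conditions, and report that all six genes complement their deletions.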